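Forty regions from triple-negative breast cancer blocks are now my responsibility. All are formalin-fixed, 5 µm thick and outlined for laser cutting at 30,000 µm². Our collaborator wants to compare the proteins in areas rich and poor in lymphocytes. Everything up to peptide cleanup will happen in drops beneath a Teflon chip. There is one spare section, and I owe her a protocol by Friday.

Ordinarily I would use 2 µL of 100 mM TEAB with 0.1% DDM, but that guards against wall losses this chip probably barely has. Here, more DDM generally means fewer identifications, and even a little carries a cost. My protocol will therefore specify detergent-free 25 mM TEAB, at 13 µL per region. Reports from different groups conflict, so the spare section gets used first. I will compare identifications with and without DDM, using at least five matched regions each and independent searches.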